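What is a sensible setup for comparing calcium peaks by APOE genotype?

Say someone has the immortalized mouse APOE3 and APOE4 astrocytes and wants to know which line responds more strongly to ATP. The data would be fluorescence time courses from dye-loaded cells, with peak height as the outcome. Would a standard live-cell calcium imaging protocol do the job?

It needs one change, which is to keep 10% fetal bovine serum on the cells. Use serum-supplemented DMEM for washing, recording and delivering ATP.

Standard protocols use plain saline, and the APOE3 line reacts quickly to losing serum lipoproteins. Its peaks grow to APOE4 size in 2-5 minutes, so a gap of roughly 2.5-fold can vanish while you are still finding a field.

If the effect of removing lipids interests you, give it its own experimental group. For the genotype question, measure each peak above rest in the serum-containing bath.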